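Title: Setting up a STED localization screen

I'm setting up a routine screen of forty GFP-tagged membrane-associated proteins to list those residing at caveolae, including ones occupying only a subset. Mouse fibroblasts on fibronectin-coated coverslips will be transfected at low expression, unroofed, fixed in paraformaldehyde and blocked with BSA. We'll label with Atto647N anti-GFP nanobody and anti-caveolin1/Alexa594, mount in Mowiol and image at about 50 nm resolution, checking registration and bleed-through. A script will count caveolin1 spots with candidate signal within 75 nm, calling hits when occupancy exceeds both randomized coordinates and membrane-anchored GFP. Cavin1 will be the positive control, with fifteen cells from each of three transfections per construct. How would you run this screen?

Much depends on what can put a candidate within 75 nm of a caveolin1 spot. Registration error and bleed-through could, but you are checking both. Atto647N can stick to membranes, and a caveola packs extra membrane into a small projected area, but membrane-anchored GFP should capture both effects. Unroofing may remove weakly bound proteins, which limits what a negative means without undermining the positives.

The harder problem is that caveolae have nonrandom neighbors. In fibroblasts, they often line up along actin fibers and gather in crowded regions of the cortex. A caveola is itself roughly 60 to 80 nm across, so a 75 nm radius reaches beyond its edge, and 50 nm resolution and antibody size blur that boundary further. A protein on adjacent actin or a nearby clathrin pit could therefore score at a reproducible fraction of caveolae without residing on any.

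Neither baseline removes this risk. Randomizing coordinates destroys the shared spatial organization, while membrane-anchored GFP does not follow those neighboring structures. Cavin1 shows that you can detect an abundant coat protein, but not that you can reject a neighbor. Raising the occupancy threshold would discard the subset residents you want, and shrinking the radius could lose proteins at the neck. Some caveolin1 spots may also be noncaveolar assemblies, adding to the ambiguity when only a minority score.

I would run the screen with one change: treat its hits as proteins near caveolin1, and require ultrastructural confirmation before listing them as residents, starting with the subset hits. Correlative STED and platinum replica electron microscopy suits your unroofed sheets, using separate samples that have not been mounted in Mowiol, and would show whether signal lies on a recognizable caveola or the structure beside it. I am fairly confident that neighbors could pass your current test, though I cannot predict how many will.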